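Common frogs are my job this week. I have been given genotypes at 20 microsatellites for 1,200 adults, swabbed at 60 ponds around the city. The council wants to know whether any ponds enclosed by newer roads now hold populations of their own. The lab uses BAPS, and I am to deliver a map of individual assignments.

Such populations would be small and barely diverged. A modest maximum K starts BAPS coarsely and could hide them in every replicate. I'll therefore cluster ponds first and treat their best log marginal likelihood as the score to reach, since individual clustering could produce that same partition. Using identical data and model, I'll repeat frog-level searches at K = 100, 300, 500 and upward until they reach it and stop improving. Agreement below it doesn't count. I'll also try starting from the pond solution, if available, and map whichever scores highest.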